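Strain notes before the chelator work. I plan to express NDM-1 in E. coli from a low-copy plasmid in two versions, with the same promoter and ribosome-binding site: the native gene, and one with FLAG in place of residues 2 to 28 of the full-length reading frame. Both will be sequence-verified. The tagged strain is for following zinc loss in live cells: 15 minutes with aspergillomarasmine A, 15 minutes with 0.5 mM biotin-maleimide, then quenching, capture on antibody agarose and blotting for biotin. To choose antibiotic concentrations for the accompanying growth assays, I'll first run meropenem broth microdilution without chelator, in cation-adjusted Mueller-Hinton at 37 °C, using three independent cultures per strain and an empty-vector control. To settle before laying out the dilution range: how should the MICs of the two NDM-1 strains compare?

With the promoter, ribosome-binding site and backbone matched, I need to think about what changes in the protein. Could the acidic FLAG peptide spoil folding or catalysis? To shift the MIC by several dilutions, it would have to remove much of the activity. That seems unlikely for eight residues at a flexible terminus, away from the zinc site, so the tag itself doesn't worry me much.

What it replaces matters more. Residues 2 to 28 of full-length NDM-1 contain the signal peptide and the lipobox, including Cys26, which is lipidated to anchor the enzyme in the inner face of the outer membrane. FLAG cannot substitute for that export signal. Removing this region is reasonable for making soluble protein, but here it leaves the enzyme in the cytoplasm.

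Could a cytoplasmic enzyme still protect the cell? Meropenem enters through porins and attacks penicillin-binding proteins on the periplasmic side of the inner membrane, so it reaches its targets without meeting that enzyme. Lysed cells might release a little activity, but hardly enough at a standard inoculum. A correct sequence, a strong FLAG band and even active lysates would all miss this defect. It also undermines the labelling experiment, because aspergillomarasmine A sequesters zinc outside the cytoplasm, whereas this protein would sit in a separately regulated zinc pool, amid glutathione that competes for maleimide.

I therefore expect the native strain to have a much higher MIC, with the tagged strain at or within about one dilution of empty vector. As rough estimates, that means 4 to 64 µg/ml or more for native NDM-1, depending on expression, and 0.015 to 0.06 µg/ml for the other two. I would cover 0.008 to 128 µg/ml in twofold steps. Before the chelator work, I would rebuild the tagged version with residues 1 to 28 intact and FLAG at the C-terminus, then confirm a comparable MIC and membrane localisation.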